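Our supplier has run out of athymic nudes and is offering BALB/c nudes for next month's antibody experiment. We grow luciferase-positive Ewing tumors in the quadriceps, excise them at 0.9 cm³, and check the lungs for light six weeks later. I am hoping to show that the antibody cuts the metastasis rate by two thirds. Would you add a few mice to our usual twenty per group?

Make lung histology your primary endpoint, and base the order on it. This substitution can shrink metastases below your camera's limit without evidently making them rarer. You could get no signal with 50–60% of controls affected, and larger groups would not cure that.

Fix all lungs and score regularly spaced H&E levels. For 60% against 20%, allow about 23 evaluable mice per arm, plus spares. Not every lab sees this pattern, so run roughly ten untreated BALB/c nudes through both readouts first and adjust the numbers accordingly.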